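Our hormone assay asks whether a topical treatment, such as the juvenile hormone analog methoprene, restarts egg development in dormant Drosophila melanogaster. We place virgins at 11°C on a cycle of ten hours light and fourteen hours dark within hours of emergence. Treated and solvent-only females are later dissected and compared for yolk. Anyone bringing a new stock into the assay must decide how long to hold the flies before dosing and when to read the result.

1. **Chart the untreated stock before choosing a dosing date.** Dissect at transfer and after 1, 2, 3, 4, 6 and 9 weeks. Plan on about half the females having yolk at weeks 1–2, a low near week 3, and about half having it again at weeks 6–9 while still cold. An early or late assay could credit the hormone with yolk that would have appeared anyway.

2. **Give every date at least four separate vials of about ten females.** Vial mates share conditions, so replication must span vials. The standard error of a fraction p from n females is sqrt(p(1−p)/n). With forty near 50%, the 95% margin is about 15 points before vial variation.

3. **Score any chamber at stage 8 or above as a positive female.** A later threshold changes the curve. Also write down the highest stage and any degeneration, because one failing chamber and a productive ovary otherwise count equally.

4. **Include two scoring standards.** Just-emerged females should all be negative, and females given a week at 25°C should all be positive. These help separate scoring errors from real yolk in the cold.

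5. **Warm one extra group after three weeks.** Some mature eggs within a week show that the ovaries can respond. Avoid stockpiling flies, since recovery after six cold weeks can remain incomplete for two weeks or more.

6. **Fit dosing and readout around the stock's own minimum.** This temporary window leaves the most room to detect stimulation. Three weeks is only a starting estimate from limited evidence, and some stocks keep yolk in well over a third of females even then.

7. **Dissect solvent controls on the same day as treated flies.** A before-and-after comparison would mix the treatment effect with the spontaneous rebound.

8. **Repeat the calibration when conditions change.** Another background, temperature, species or age at transfer may give another curve.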